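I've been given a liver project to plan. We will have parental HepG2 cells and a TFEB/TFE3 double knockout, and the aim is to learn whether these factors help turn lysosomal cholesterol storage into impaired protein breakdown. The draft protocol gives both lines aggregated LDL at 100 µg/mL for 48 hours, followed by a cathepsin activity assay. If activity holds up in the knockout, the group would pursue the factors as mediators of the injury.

Preserved activity could simply mean that the knockout has little cholesterol to cope with. Double-knockout mouse fibroblasts can accumulate less dextran even when fed, and can come through oxidized cholesteryl ester treatment with neither a cholesterol gain nor damaged lysosomes. That suggests a delivery failure. Labs disagree about uptake in such knockouts, and liver cells given LDL need not follow suit, so I'll start by testing ours.

First, I'll harvest well-washed treated and vehicle cultures of each line at 48 hours. Load is total cholesterol per milligram of protein in treated cells minus the same quantity in vehicle cells. This is the measurement that matters most, though it is indirect, since damaged lysosomes can also collect lipid from the medium.

Second, I'll measure dextran accumulation in parallel. It won't overrule the cholesterol result, and neither will a receptor blot. In those fibroblasts, albumin uptake drops only slightly and scavenger receptors shift in both directions, so a general marker could point me the wrong way.

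Third, if the loads agree, the draft can stand. If the knockout holds less, I'll try 25, 50 and 100 µg/mL in both lines, plus 200 and 400 in the knockout, for 24, 48 and 72 hours, each with a matched vehicle. I'll plot cathepsin activity against load and compare the lines where they overlap, preferably at several levels. A knockout that keeps its activity at the same load would support a role after uptake.

Fourth, the ranges may never meet. In that event I'll try another way of delivering cholesterol to lysosomes, or load parental cells and deplete the factors afterward.

One shared dose would do for the genes' total effect, uptake included, but we are asking what follows storage. I'll schedule the cholesterol pilot now and hold the mediator follow-up until we can compare equally loaded cells.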